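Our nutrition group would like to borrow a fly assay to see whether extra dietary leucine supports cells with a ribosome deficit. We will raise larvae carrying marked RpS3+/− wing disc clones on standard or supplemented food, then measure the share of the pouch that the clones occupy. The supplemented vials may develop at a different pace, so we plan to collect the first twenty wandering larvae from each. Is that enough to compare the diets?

Collect a set number of larvae of one sex from each diet, at a matched stage. Minute clones occupy a markedly smaller share of the pouch in males, and the first twenty wanderers need not have the same sex ratio in every vial. A surplus of females on leucine would look like a nutritional benefit.

Heat-shock both diets together in each replicate, and use several vials per diet. Sex the larvae before dissection, calculate loser area over pouch area, and compare diets within sex and batch. If you want both sexes, take them from the same vials and analyse each separately.

Add an apoptosis stain and image down to the basal surface. Count the dying fraction of losers within about 8 µm of wild-type cells, and separately in clone centres. Border death does not detectably differ between the sexes despite their coverage gap, so area cannot stand in for killing. More coverage with unchanged border death would suggest improved relative growth. If you move to another tissue, check the sex difference afresh, since its direction may change.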